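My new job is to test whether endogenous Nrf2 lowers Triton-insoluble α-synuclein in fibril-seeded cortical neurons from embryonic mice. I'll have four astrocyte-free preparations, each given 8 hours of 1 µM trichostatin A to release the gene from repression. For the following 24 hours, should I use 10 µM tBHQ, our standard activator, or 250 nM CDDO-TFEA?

Both are chemically reactive, so each will do something besides activating the pathway. If a side effect aggravates the very problem the pathway relieves, I'll see only what is left over. Potency alone can't decide this.

The side effect to fear here is oxidative stress, which neurons handle badly and which helps α-synuclein aggregate. Whether or not that is the reason, tBHQ at this dose can induce Nrf2 targets in de-repressed neurons and leave the protein essentially untouched. I could end up dismissing Nrf2 unfairly.

The useful comparison is neuronal stress at equal activation. On that measure CDDO-TFEA wins: 250 nM activates like 50 µM tBHQ without inducing the stress gene Jun, and it lowers α-synuclein after de-repression. I'll use it, once I've titrated both for 8 hours, matched them on astrocyte Srxn1 induction, and confirmed flat neuronal Jun and normal survival at 24–48 hours.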